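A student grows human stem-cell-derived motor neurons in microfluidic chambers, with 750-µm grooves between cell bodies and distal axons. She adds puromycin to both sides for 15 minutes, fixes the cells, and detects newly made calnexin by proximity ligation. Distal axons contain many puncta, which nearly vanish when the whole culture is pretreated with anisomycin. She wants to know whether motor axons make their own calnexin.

Puromycin given only to cell bodies can produce axonal puncta 750 µm away within 15 minutes.

**Has she shown local synthesis?** No. Fast transport can cover that distance, and anisomycin everywhere silences every source.

**How should she label instead?** She should pulse only axons and, in sister chambers, only cell bodies, keeping the treated side's volume lower, fixing immediately and imaging both sides.

**What would support axonal origin?** Axon-only labelling should exceed the background in inhibitor-pretreated axons while leaving cell bodies blank. Exceeding the axonal signal from somatic labelling strengthens the case.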